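In mice with a clip on the hindpaw, licking can fall while other pain responses rise. Chemogenetically activating Tacr1 neurons in the superior lateral parabrachial nucleus reduces licking bouts during the pinch, yet nearly doubles shaking time and keeps mice licking for minutes after the clip comes off. Silencing these neurons almost abolishes both licking and shaking. Licking during the pinch thus falls under opposite manipulations, and counting it alone can make you report a heightened response as analgesia.

Shaking from heightened pain may displace licking, but that isn't established. Activation also makes mice hypervigilant and prone to escape, so they may instead be trying to throw off the clip without feeling more pain. Previous clip experience could also contribute.

Either way, score shaking alongside licking and keep watching after removal. Shaking distinguishes activation from silencing, and later licking reveals an increase you would otherwise miss.

Give treated and control mice equal clip experience, counterbalancing treatment order if you reuse mice. Film a baseline after dosing to see whether treatment alone provokes either behavior. Apply the clip for 60 seconds, and never more than 70. Remove it and keep filming for a fixed period that outlasts recovery in controls; five minutes is a suggested starting point. Blind to treatment, record shaking seconds, licking seconds, licking bouts, escape attempts and freezing separately for each period.

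To check an existing result, rescore treated and control videos this way, repeating the test if footage ends at removal. If licking falls during the pinch while shaking or later licking rises, don't report analgesia; try a second stimulus and assess arousal. If licking and shaking both fall, nothing replaces them and movement is intact, reduced pain is a fair reading. If bouts fall but licking seconds don't, report both. This check shows whether the lick count misleads, but not why.

A hindpaw challenge with 10% mustard oil is a workable second stimulus, and an open field is a workable test of arousal. With mustard oil, licking alone gives the right direction, more than doubling with activation and falling with silencing. Licking to 2% formalin doesn't change with activation, so a null result there doesn't rule out an effect.

The reversal is known for this one neuronal population in the clip assay, with licking counted in bouts. Whether it extends to licking duration, other pain models or drugs isn't established. Nor do the behaviors always trade off: activating spinal Tacr1 neurons raises both without any stimulus.

Licking alone is right when mice move normally and plainly ignore the clip. Call reduced licking analgesia only when movement is intact and shaking, escape attempts, freezing and licking after removal don't rise.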